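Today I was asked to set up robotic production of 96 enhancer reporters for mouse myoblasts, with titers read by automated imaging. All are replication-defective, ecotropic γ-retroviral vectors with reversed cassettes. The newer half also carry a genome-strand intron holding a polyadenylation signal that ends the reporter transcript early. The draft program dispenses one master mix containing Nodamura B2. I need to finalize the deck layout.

I need two reservoirs. The older constructs make double-stranded RNA, so they get B2. The newer ones avoid making it, and B2 could simply shrink their yield, so they get empty plasmid instead. One shared mix would risk handicapping half my plate. Since this effect has had little testing, I'll pilot three matched pairs with and without B2. For new constructs that still titer badly, I'll inspect the backbone for rival splice sites. If we adopt VSV-G, intron-free progeny could also enter producers and bring the duplexes back.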